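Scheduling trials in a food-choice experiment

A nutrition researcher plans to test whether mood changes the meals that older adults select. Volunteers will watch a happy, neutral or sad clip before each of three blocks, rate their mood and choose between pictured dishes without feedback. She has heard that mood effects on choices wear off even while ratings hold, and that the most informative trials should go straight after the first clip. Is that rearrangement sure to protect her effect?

No. Front-loading is the first schedule change to try, but it is untested. The problem it addresses is real: in mostly young adults making compound-generalization choices without feedback, repeated clips keep shifting ratings while their effect on choices fades. Pooling three blocks loses roughly a third to a half of the initial effect. For older adults choosing meals, persistence has to be measured.

Whether front-loading helps depends on the cause, which is unsettled. If repetition settles people into a fixed rule, packing trials early would gain little, and fresh dishes or more volunteers with fewer trials would work better.

The researcher should pilot a front-loaded schedule against an even one. In the even arm, she fits a mixed-effects logistic regression of choice on group (happy 1, neutral 0, sad −1), block (0, 1, 2) and their interaction. These give the first-block effect and its change, which ratings cannot supply. Precisely estimated, stable differences would justify even spacing. She should plan for a decline, adopt front-loading if it gives the larger effect on critical choices, and otherwise pilot fresh dishes.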